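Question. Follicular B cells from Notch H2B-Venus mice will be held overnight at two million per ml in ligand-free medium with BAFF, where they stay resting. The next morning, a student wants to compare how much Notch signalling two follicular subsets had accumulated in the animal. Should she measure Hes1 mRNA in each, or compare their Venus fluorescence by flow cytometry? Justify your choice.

Model answer. Inferring the past from a stored protein requires that the groups keep it equally well, which may fail when some cells change state. With this reporter, cells moving toward the plasma cell fate are more often dim at equal division number, possibly through extra protein loss. About half of marginal zone cells, apparently the more primed ones, are also dim despite high Hes1. In those populations fluorescence can understate past signalling.

These cells, however, are follicular and remain at rest. They are neither dividing nor differentiating, and resting follicular cells retain the reporter. Hes1 mRNA is short-lived, so by morning it would mostly reflect the night without ligand.

She should use Venus. She should gate live single cells, acquire both subsets at the same settings, subtract the background of reporter-negative cells, and compare the distributions as usual.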